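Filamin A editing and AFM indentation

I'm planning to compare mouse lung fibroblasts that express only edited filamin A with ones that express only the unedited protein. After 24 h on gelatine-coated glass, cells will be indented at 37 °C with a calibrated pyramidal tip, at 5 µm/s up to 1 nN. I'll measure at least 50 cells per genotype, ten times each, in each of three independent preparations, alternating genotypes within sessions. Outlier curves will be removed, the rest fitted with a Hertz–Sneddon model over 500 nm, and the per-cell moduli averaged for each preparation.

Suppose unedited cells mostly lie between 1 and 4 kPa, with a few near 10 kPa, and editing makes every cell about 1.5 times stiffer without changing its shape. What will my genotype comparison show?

Let's start with what the tip senses, which is the resistance of the cortex and underlying cytoskeleton. With a pyramid, force scales as modulus times depth squared, so a cell 1.5 times stiffer pushes back 1.5 times harder at the same depth.

We might worry that the few 10 kPa cells will distort the averages. But multiplying every cell by 1.5 multiplies the mean, median and geometric mean alike. One extra 10 kPa cell among 50 moves the mean by roughly 0.15 kPa, against an expected gap of over 1 kPa. Without an editing effect, we would see preparation ratios scattered around one.

We also feel the glass through thin cytoplasm, which inflates the modulus. With unchanged shape and comparable probing positions, that inflation is nearly the same factor in both genotypes and cancels.

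Finally, the stiffest cells may reach 1 nN before 500 nm, at roughly 300 to 450 nm depending on tip angle. We can fit the available range, and provided we reject curves for poor quality and not for stiffness, little changes.

We should therefore see edited cells about 1.5 times stiffer, mostly at 1.5 to 6 kPa with a few near 15 kPa, and preparation means about 50% higher.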